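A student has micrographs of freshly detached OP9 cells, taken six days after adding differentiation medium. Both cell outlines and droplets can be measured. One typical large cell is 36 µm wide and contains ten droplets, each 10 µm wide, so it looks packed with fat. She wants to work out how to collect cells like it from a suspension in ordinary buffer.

The usual approach is to skim after spinning, which assumes that a fatty appearance guarantees buoyancy. Buoyancy actually depends on volume fractions.

Lipid weighs about 0.91 g/mL and the remaining cell material about 1.06 g/mL. For lipid volume fraction f, adding their masses gives density ≈ 0.91f + 1.06(1 − f). This falls below 1.00 g/mL only when f exceeds 0.4. Sphere volumes scale with diameter cubed, so f = Σd³/D³ for droplet diameters d and cell diameter D. Here f = 10 × 10³/36³ ≈ 0.21, giving 1.03 g/mL. Her cell should sink.

This is untested as an explanation of OP9 behavior, and why cultures differ is unknown. Human marrow stromal, C3H10T1/2 and mouse ear mesenchymal adipocytes can rise, whereas her pellet should contain all stages, around 7–40 µm, many above 35 µm.

She should therefore spin gently, examine top and bottom before discarding either, and verify numbers and sizes against unspun suspension. A floating layer can be lifted off and washed. Sunken adipocytes, or a specified size range, require gentle separation by size.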